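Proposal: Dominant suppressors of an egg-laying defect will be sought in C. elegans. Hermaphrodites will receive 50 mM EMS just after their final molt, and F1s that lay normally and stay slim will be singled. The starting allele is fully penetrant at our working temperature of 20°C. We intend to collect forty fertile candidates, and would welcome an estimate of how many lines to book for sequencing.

Review: With a fully penetrant allele, I have none of the usual concern about naturally mild animals being picked. My reservation is that the forecast treats a mutation as complete at the moment of exposure. In fact an injured base can template several correct copies before a wrong one. Where exposure comes shortly before fertilisation, the resulting individual may contain cells of two genotypes.

These parents will already be adults. Their F1 could have a corrected egg-laying system while the eggs themselves carry no suppressor. Such mosaicism is inferred and remains only probable, but the loss after adult treatment is clear. Expect well under half of the forty to yield lines, and perhaps only a handful.

I recommend moving the EMS treatment to L2, after which nearly all fertile candidates should breed true. Obtain tightly synchronised larvae by bleaching and overnight hatching without food, so that no older animals slip in. At wild-type growth rates, treat 16–24 hours after feeding, confirming that the worms are about a third of adult length and lack a vulval crescent. Use many parental plates, and book one sequencing slot per positive plate, only after suppression has reappeared in the F2.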